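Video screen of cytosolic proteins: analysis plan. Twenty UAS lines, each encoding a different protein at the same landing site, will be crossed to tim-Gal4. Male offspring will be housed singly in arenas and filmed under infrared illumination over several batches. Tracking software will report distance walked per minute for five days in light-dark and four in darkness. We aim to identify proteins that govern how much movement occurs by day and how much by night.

Flies expressing a protein through tim-Gal4 can redistribute their movement between day and night even when that protein is irrelevant to behavior. A camera is no protection, since the change is in the animal. Screening only against parents, which lack driven protein, could therefore produce many false hits. Filtering for normal period and rhythm strength would not remove them.

Every batch will include tim-Gal4 driving lacZ and, separately, luciferase, matched to the candidates in background, copy number and landing site. Outcrossed driver and UAS controls will run alongside, with about 32 flies per genotype.

The endpoint is (D − N)/(D + N), using each fly's mean distance by day and night within each lighting condition. We will also plot both components. Because the artifact's size in these arenas is unknown, we will estimate it by comparing the two reference proteins with their parents.

A hit must differ consistently from both reference proteins and its own parents in within-batch ANOVA with Tukey's test, without a UAS-only difference that explains it. Candidates resembling the references will be listed as showing no evidence of a specific effect.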